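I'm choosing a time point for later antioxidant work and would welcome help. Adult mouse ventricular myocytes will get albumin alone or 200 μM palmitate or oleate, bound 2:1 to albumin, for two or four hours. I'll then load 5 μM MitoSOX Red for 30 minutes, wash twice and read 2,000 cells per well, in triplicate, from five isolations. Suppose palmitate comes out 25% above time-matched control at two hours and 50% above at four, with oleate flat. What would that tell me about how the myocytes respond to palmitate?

It would tell you that palmitate raises mitochondrial oxidant production, most likely superoxide, within two hours, and that the excess over control is larger by four. Since oleate does nothing at the same dose, the response is not a general consequence of supplying fatty acid. Four hours is the better time point for your antioxidant work.

Because you load MitoSOX after the exposure, each reading reflects oxidation during that 30-minute loading period. The step from 25% to 50% therefore suggests a response that is strengthening, rather than dye product building up over four hours. Two points can't tell you whether the rise is linear or when it peaks.

I did consider whether palmitate might simply be killing cells, since oxidised MitoSOX can stain the nuclei of dead ones brightly. That would require appreciably more death with palmitate than in the controls within four hours. At 2:1, nearly all of your 200 μM is held by albumin, a load within the range the heart meets in the circulation, and substantial palmitate killing generally needs longer exposures or higher ratios. Adult myocytes do die gradually after isolation, but the time-matched albumin and oleate wells share that loss. Death is therefore an unlikely explanation, and I would read the increase as a response of living cells.

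Four hours gives you twice the window in which to detect protection. An antioxidant that removed half the effect would take the signal from 150% to 125% of control, whereas at two hours you would be trying to separate 125% from about 112%. Average the triplicates, treat the five isolations as your paired replicates, and run each antioxidant with both albumin alone and palmitate so that you can distinguish suppression of the response from a lower baseline.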